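Cells that slip past an experimental tool can make the thing being studied look smaller than it is.

When human neural progenitors mature inside a mouse brain, some turn off the fluorescent tag used to find them. Electrical recordings guided by the glow overlook those neurons, possibly understating how well connected the transplant has become.

In zebrafish engineered to record signalling as edits in DNA, a lone activating heat shock leaves most of the record blank, probably because it switches on the recorder in few cells. As with the transplant, an apparent absence may simply mark where the tool wasn't working.

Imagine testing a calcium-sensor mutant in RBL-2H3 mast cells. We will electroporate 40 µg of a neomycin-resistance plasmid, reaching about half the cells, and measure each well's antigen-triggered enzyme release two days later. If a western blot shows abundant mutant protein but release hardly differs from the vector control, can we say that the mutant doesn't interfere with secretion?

Both measurements average over unevenly treated cells. In such a mixture, one subset can supply the evidence of treatment while another sustains normal function. Here transfectants supply the band, while the rest, like the silent neurons and unswitched fish cells, lack a working tool. Their secretion would conceal about half of any inhibition, so we could clear the mutant wrongly.

The neurons need independent staining and the fish need repeated pulses, but this culture can simply be purged of most bystanders. Despite its slow reputation, G418 selection can make electroporated RBL-2H3 cells nearly 90% positive in one day. Double the starting material and expose mutant and control to 0.6 mg/ml from hour 24 to hour 48. Verify enrichment in a fluorescent pilot, then compare equal numbers of washed, live cells, alongside a known enhancer selected in the same way.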